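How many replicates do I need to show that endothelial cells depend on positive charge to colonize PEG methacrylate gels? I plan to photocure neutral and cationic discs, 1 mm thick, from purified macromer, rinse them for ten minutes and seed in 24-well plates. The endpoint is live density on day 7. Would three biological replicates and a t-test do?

Every replicate would go almost straight from fabrication to testing. Whatever fabrication leaves behind will then be present each time, and if it hurts one group more, replication only makes a misleading difference more precise.

Briefly rinsed thiol–acrylate gels can hold back glioblastoma cells despite purified precursors, probably through leachables, and strong charge conceals this. Your chemistry and cells differ, so I only suspect the same, but it would depress your neutral counts and exaggerate the dependence on charge.

Add purification of the cured gel as a second factor before choosing a sample size. Compare rinsed discs with discs dialyzed against water for several days, with daily changes, disinfecting both alike and seeding them together. Start with three biological replicates, and use their scatter to size the full experiment. Replace the t-test with a two-way ANOVA and examine the charge-by-purification interaction. If the neutral gels catch up after dialysis, drop the claim of dependence.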